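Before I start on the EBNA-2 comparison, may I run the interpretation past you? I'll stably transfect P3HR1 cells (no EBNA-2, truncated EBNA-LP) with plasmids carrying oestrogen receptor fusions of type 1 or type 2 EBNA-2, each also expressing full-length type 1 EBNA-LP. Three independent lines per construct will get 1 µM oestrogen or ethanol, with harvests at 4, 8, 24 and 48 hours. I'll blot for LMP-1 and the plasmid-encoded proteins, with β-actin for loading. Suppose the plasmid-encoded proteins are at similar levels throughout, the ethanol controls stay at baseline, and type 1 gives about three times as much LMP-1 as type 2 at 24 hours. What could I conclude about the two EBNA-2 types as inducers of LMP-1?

Let's imagine that our threefold difference proved misleading despite clean controls, and work backwards from the blot. Could the antibody favour one LMP-1 over another? Both sets of lines make it from the same resident P3HR1 genome, so we are detecting the same protein. Antibody bias matters more for the two EBNA-2 types, whose sequences differ substantially. If we overestimated type 2 severalfold, a shortage could pass for weakness. Detection through the shared oestrogen receptor portion or a conserved epitope makes that unlikely.

One step further back, equal protein need not mean equal active protein, since the fusions must respond to hormone and reach the nucleus. Our ethanol controls cannot see that. However, both carry the same switch, and 1 µM oestrogen should saturate it, so we have little reason to expect a threefold artefact. Both also receive the same full-length EBNA-LP at similar levels, which removes unequal coactivator supply as an explanation, and three independent lines make a clonal accident unlikely.

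Then we come to timing. If type 2 simply acts more slowly, we could see a large gap at 24 hours that later closes. That is quite plausible, and it would change our wording from a lower ceiling to a slower rise. We already have the 4, 8 and 48 hour harvests to help distinguish those.

So we can conclude that type 1 EBNA-2 is the more effective inducer of LMP-1 protein in this system, giving about three times as much at 24 hours at comparable expression. That applies to these fusions in P3HR1 cells with type 1 EBNA-LP present. If type 2 catches up by 48 hours, we call type 1 faster, and if the gap persists, we call it stronger throughout the period tested.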